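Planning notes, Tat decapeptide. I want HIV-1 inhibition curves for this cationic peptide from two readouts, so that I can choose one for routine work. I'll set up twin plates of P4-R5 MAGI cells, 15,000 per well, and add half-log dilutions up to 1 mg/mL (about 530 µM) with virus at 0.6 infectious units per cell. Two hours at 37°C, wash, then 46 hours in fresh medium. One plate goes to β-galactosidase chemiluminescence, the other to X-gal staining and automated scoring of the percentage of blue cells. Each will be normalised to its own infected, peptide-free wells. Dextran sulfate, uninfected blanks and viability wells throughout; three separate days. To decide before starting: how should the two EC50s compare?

Both plates report the same enzyme from the same infections, so I expect similar EC50s.

What could separate them is multiple infection. A cell scores blue once however many viruses infect it, whereas luminescence can keep rising with additional proviruses. At 0.6 infectious units per cell, Poisson statistics give about 45% infected cells. Halving that to 22.5% means lowering the multiplicity to about 0.26, which requires blocking 57% of infections. If luminescence is proportional to infection events, it halves at 50%. With a Hill slope of one, the X-gal EC50 would therefore be roughly 1.3 times higher, and closer still if the curve is steeper or reporter output per cell saturates.

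That is about 0.13 log units, against dilution steps of 0.5, and comparable to ordinary variation between days. It would take a considerably higher multiplicity to separate the curves much.

The EC50s should agree for practical purposes, with X-gal perhaps slightly higher. I can choose on convenience and precision, which probably favours chemiluminescence.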